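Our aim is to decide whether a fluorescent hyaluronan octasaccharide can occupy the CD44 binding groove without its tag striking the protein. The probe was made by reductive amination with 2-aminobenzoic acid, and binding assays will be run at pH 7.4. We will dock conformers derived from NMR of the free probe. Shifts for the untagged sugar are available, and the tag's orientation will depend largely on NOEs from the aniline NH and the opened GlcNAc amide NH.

**Acquisition.** We will choose the NMR pH independently of the assay pH. Near 7.4, exchange could erase aniline NOEs, leaving the tag underrestrained and the predicted clashes unreliable. Generic rates favor pH 7.5 to 8, but probably understate both the aniline's exchange through protonation and the amide's tolerance of base.

We will record 1D spectra in 95% H2O and 5% D2O from pH 6 to 10, with finer increments above 8.5, at the NOESY temperature. We expect an optimum near 9.4, although support for that value is limited to one compound. The NOESY will be acquired wherever the poorer of the two linker signals is strongest.

**Condition for docking.** Proton and carbon shifts will be assigned at that pH and at 6. Negligible changes will justify using the conformers at 7.4. If changes are substantial, we will draw no conclusion about the assay from the alkaline model alone.

**Modeling.** Residues whose shifts match the untagged sugar will retain their known geometry. We will fit a linker ensemble to NOEs and three-bond couplings and dock every member.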